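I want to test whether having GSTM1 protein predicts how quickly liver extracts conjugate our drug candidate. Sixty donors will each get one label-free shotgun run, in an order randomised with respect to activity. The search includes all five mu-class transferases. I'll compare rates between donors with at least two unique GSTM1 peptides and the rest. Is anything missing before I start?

Instrument drift is the usual objection, but randomising keeps it from lining up systematically with activity.

The weaker point is that group membership depends on bare detection. If negatives carry some signal, they migrate into the positive group and dilute any real difference. Donors without a gene from a close family can still yield several of its unique peptides. Nobody has established why, though carryover and misassigned relatives are plausible. Your GSTM1 group could therefore fill with null donors, leaving few controls, and you might conclude that the enzyme hardly matters.

Add a genotyped null sample to see your own background, and change the grouping rule. Map peptides matching only GSTM1, and count the residues they cover across the whole cohort. Each donor's coverage is 100 times their covered residues divided by that total. Plot it against mean counts for the same non-overlapping peptides in everyone, and look for two clusters. This suits separate runs like yours, but fails in mixed TMT batches. Make sure that an abundant relative expected in all donors doesn't fall along with GSTM1. Then assign strong, almost fully covered samples to the present group and faint, fragmentary ones to the probably absent group. Leave the others unresolved, and sequence a few from each cluster before comparing rates.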